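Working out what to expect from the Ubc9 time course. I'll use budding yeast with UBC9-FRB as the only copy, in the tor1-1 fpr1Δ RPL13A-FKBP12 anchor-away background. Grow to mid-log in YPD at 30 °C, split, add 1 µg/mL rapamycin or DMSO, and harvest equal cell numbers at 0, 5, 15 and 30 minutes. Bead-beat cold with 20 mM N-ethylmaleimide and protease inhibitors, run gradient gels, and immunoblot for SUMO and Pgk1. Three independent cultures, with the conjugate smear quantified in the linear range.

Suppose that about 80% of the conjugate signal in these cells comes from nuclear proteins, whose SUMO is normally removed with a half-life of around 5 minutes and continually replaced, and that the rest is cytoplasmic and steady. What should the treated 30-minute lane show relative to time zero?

The treated 30-minute smear should fall to roughly 20–30% of time zero after normalising to Pgk1, with DMSO lanes staying steady.

Anchoring Ubc9 in the cytoplasm stops nuclear SUMO replacement. Six half-lives reduce the nuclear 80% to about 1%, which with the cytoplasmic 20% gives 21%. Allowing roughly 5–15 minutes for anchoring raises that to about 23–30%.

Could rapamycin lower conjugates by inhibiting TOR? That would require drug-sensitive TOR signalling, but tor1-1 makes TORC1 resistant at this dose, so the fall can be attributed to loss of nuclear Ubc9. The bands remaining at 30 minutes should be mostly cytoplasmic conjugates.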